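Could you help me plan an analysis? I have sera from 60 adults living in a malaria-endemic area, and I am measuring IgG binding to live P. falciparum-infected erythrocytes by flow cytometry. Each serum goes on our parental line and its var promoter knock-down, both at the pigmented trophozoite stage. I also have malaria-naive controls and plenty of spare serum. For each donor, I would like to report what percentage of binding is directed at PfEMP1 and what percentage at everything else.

Add a mildly trypsinized knock-down as your baseline. The knock-down appears to keep some surface PfEMP1, so counting its whole signal as "everything else" can roughly double that share. A matched SBP1 knockout, untreated, also serves.

Incubate intact, stage-matched cells of both lines in PBS with or without 10 µg/mL TPCK-treated trypsin for 15 minutes at 37 °C. Add inhibitor, wash, and stain with sera at 1:10. Keep the dose low: it generally cleaves PfEMP1 while reportedly sparing RIFINs, which are cut at 1 mg/mL.

Subtract uninfected-cell from infected-cell geometric mean fluorescence. Retain donors whose mock parental signal exceeds the naive mean plus three standard deviations, then subtract each preparation's naive mean. With P for mock parental, K for mock knock-down and T for trypsinized knock-down, **PfEMP1 accounts for (P − T)/P and other antigens for T/P.** Give (P − K)/P as a conservative estimate.

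Support for this correction is limited, so look for a plateau across 0, 5 and 10 µg/mL and confirm RIFIN and STEVOR survival by Western blot. It fails for trypsin-resistant PfEMP1, including some VAR2CSA types.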